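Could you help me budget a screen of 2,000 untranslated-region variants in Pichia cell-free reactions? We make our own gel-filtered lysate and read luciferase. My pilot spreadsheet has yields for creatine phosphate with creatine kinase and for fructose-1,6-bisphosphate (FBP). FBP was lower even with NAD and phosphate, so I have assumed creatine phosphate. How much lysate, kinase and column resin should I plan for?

Yields from an energy source depend on how the lysate was processed, so your spreadsheet ranks these two only for filtered material. FBP runs on endogenous glycolysis, which your column probably deprives of small molecules. Your unsuccessful supplements do not rule that out, since NAD and phosphate seem insufficient to undo filtration. Without the column, Pichia lysate can produce about twice as much from FBP as from creatine phosphate. You might need no resin or kinase.

Before ordering, make new lysate and leave part unfiltered and undialysed. Compare both sources in that part and a filtered part, starting from 20 mM and 35% lysate, with one luciferase construct and template-free controls. Leave NAD out of the crude reactions unless it proves useful, because it can hurt.

Next, optimise each source and confirm in separate batches, as the advantage is too lightly supported to budget on untested. Take crude lysate with FBP if it is no worse.

Finally, find the smallest reliable reaction volume. Lysate needed is 2,000 × replicates × reaction volume × lysate fraction, plus controls and pipetting losses.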